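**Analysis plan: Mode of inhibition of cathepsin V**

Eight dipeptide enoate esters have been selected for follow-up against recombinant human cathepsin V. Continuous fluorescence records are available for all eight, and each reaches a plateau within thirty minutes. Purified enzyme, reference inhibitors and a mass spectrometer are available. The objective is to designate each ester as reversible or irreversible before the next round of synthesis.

The primary comparison will be recovery after 1 versus 12 hours of preincubation. Plateau times will not set the schedule, because weak electrophiles can inhibit fully while remaining dissociable for hours.

Enzyme (100 nM) and ester (500 nM) will be preincubated, then diluted 100-fold into substrate at five times Km. Both durations will include reversible and irreversible references, plus equally aged vehicle controls to account for enzyme decay. Overnight stability will be checked beforehand.

Curved traces will be fitted to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where k governs the change from initial rate vᵢ to final rate vₛ. Recovery will equal vₛ/v(control).

Over the stated period, consistently negligible recovery will count as irreversible, and substantial, stable recovery as reversible. Recovery declining towards zero will provisionally count as slow irreversible inactivation. Esters that recover early but lack a late measurement will remain unclassified.

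Because twelve hours is only a starting estimate, continuing declines will prompt later sampling. Low recoveries will be checked for upward curvature and by native mass spectrometry after free ester is removed.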